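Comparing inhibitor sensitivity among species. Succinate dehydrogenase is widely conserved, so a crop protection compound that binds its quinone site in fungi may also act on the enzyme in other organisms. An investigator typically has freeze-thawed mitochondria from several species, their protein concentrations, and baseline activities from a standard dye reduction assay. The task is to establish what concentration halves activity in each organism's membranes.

Measure this potency without adding quinone. The quinone supplied in standard dye assays competes with the inhibitor and raises its apparent IC50, sometimes unequally among species. Succinate:cytochrome c reductase needs only the native pool. Bring all samples to similar uninhibited succinate dehydrogenase activity, block cytochrome oxidase with cyanide, and titrate the inhibitor against malonate-sensitive cytochrome c reduction at 550 nm. Then substitute 20 mM glycerol-3-phosphate for succinate, bypassing the enzyme while retaining endogenous quinone and complex III. Much weaker inhibition implicates succinate dehydrogenase, whereas similar inhibition means complex III may contribute.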